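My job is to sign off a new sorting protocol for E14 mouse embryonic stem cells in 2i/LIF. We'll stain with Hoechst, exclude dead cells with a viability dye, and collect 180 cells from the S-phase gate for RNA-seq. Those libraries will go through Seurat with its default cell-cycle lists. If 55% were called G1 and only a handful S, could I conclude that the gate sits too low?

Dying cells can stain oddly and stray into a gate, but the viability dye covers that.

I'd be judging a physical measurement by an indirect one calibrated on other material. An indicator moved out of its home system may stop responding, and a rule that treats no response as a definite state will then mislead.

For Seurat, home is human tumors, and that state is G1, which requires only two negative scores. I might allow a quarter G1 by chance and blame the sorter for the excess. Raising the gate would then sacrifice real early S cells.

In fact, default scoring can call most verified S-phase mouse embryonic stem cells G1, probably through species or cell-type mismatch, with the occasional S and G2/M calls marking early and late S. A result of 55% is compatible with a perfect sort.

I'll record each cell's DNA signal and keep every label. For an independent test, I'll retain chromatin on carboxylic acid beads at lysis, sequence it alongside G1 controls, and calculate the percentage of bins replicated. Cells at 10–90% count as S-phase. Any RNA markers for later runs should be fitted against that percentage in these same cells, because lists from other systems transfer poorly.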